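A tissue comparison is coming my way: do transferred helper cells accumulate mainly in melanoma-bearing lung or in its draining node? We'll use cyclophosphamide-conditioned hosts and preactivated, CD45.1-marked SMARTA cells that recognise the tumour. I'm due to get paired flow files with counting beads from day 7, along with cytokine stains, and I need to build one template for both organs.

I mustn't put CD4 at the top of this template. By then many donors lack it, more in lung than in node, so I'd undercount both organs and tilt the comparison towards the node. I'd also flatter the cytokine response, because the omitted cells are less often polyfunctional.

My parent gate will be live CD45.1-positive cells from unenriched samples, bounded using hosts without a transfer. CD4 comes next, with proportions read from each organ's unstimulated tube. I'll compare organs on total donors and list the two subsets beside them.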